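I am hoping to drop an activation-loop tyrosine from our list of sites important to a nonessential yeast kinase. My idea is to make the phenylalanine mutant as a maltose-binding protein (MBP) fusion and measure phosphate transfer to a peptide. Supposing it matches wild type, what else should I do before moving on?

Comparing under one tag is customary, but the answer may hold only for that construct. In vitro, Arabidopsis SnRK2.6 Y182F can be active with MBP and nearly dead with glutathione S-transferase, while wild type works with either. The tag may not be the cause, but this is reason to check your yeast enzyme.

Run short, side-by-side time courses of equimolar mutant, wild type and kinase-dead protein under both tags, repeating with fresh preparations. Subtract kinase-dead rates, then divide mutant by wild type. Treat a mutant that fails with either tag as impaired. Keep the site listed until the mutant rescues the deletion strain.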